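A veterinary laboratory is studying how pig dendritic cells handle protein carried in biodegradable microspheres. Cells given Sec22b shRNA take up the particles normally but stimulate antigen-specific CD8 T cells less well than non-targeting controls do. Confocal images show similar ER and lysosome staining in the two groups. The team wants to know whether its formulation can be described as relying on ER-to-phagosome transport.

**1. Which measurement should come first?**

Quantify IRAP and syntaxin 6 against the Sec22b left in each cell. Using antibodies validated for pig, record unsaturated stacks of ten or more planes at the same settings in both groups. Make a scatterplot of mean intensities for each marker. If the cells with least Sec22b also lose both signals, storage endosomes are probably depleted.

**2. Why are the existing images insufficient?**

These endosomes can be almost gone after Sec22b silencing while the ER and lysosomes appear intact. A shortage of IRAP by itself makes phagosomes mature sooner and compromises cross-presentation. Assigning the whole T cell defect to ER transport could therefore exaggerate its role by an unknown amount.

**3. What follows from either outcome?**

If both markers are preserved, endosome loss is an unlikely explanation. If they fall, examine isolated phagosomes for premature LAMP1 and Rab7 acquisition and faster antigen breakdown, and assess ER transport through their calnexin. The precedent is only one hairpin in mouse cells, with no causal link established. The team should check that shRNA-resistant Sec22b restores both endosomes and T cell stimulation.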